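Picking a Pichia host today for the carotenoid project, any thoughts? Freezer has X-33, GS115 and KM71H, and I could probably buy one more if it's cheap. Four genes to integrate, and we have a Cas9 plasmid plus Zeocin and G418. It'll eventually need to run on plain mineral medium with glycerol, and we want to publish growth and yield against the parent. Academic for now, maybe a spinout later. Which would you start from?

I'd buy an unmutagenized Komagataella phaffii strain, preferably the type strain NCYC 2543 or its OPENPichia hoc1 derivative, which transforms more easily. OPENPichia was developed to ease commercial use, though you should read the current terms before ordering. The type strain itself transforms poorly, so take the derivative for four genes. CBS7435 (NRRL Y-11430) is the better choice if comparison with published physiology matters most, provided its supplier's terms suit a spinout.

Of your freezer strains, X-33 is the best and is fine for testing constructs while you wait. However, its His4 is partly defective despite the wild-type label, so it grows slowly on plain mineral medium unless you add histidine (start at 40 mg/L, more for dense cultures). It also carries other mutations from its mutagenized parent, GS115, and comes with commercial restrictions. GS115 needs histidine or HIS4 repair to grow at all, and KM71H's slow methanol use buys you nothing on glycerol.

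Use Cas9 for markerless integration, perhaps as two cassettes at each of two neutral loci, keeping Zeocin (100 µg/mL) and G418 (about 500 µg/mL) for plasmid selection or difficult insertions. Use homology arms of around 1 kb and check both junctions, because Pichia favors end joining. Constitutive promoters such as GAP and TEF1 work on glycerol, and varying promoters and terminators reduces loop-outs.

Before building, check the parent's growth in your actual mineral medium and freeze a master stock. Cure the Cas9 plasmid before measuring growth and yield, and remember that the vectors and Cas9 have their own commercial licensing terms.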